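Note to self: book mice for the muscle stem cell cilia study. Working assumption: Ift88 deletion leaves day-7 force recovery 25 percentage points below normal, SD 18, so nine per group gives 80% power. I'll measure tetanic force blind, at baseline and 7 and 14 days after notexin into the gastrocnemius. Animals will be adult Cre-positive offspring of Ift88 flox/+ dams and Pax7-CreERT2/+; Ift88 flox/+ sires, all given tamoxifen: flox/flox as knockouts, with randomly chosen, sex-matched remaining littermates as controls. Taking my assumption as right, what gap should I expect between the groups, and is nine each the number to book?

Each Cre-positive pup has an even chance of receiving a floxed allele from each parent. One quarter are therefore flox/flox, one half flox/+ and one quarter +/+. Once the knockouts are set aside, a randomly chosen littermate has a two-thirds chance of being flox/+. When that mouse receives tamoxifen, its muscle stem cells delete one Ift88 copy, and they meet the notexin injury with half the normal gene dose.

The assumed 25 points separates knockouts from normal animals, so it applies to this control group only if heterozygous cells regenerate normally. They may, since one copy is often enough to build a cilium. However, these cells must signal through the cilium, dismantle it to divide and rebuild it within days, and nothing given establishes that one copy supports full recovery by day 7.

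The expected gap is 25 minus two thirds of any heterozygous deficit. With no deficit it stays at 25. If heterozygotes fall halfway, the control mean drops by about 8 points and the gap becomes about 17. At an SD of 18, nine per group would then give roughly 45% power, and about twenty per group would be needed, slightly more with the extra spread from mixing genotypes. The halfway case is only an illustration, but it shows how much rests on an unstated assumption.

Other influences are balanced. Both groups receive tamoxifen and carry the same Pax7-CreERT2 allele, so neither the drug nor the driver explains a difference. Sex matching, baseline measurements and blinding address differences in starting strength and observer bias.

There is no need to measure the heterozygous effect first, because Cre-positive +/+ pups arise as often as knockouts in the same litters, and the genotyping already required identifies them. Use those as the sex-matched controls in place of a random draw from all remaining littermates. The expected gap is then the full 25 points, power is approximately 80%, and nine per group is the number to book.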